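A hasty reader would conclude that a light-activated coating kills few bacteria, since uncoated rough plastic also depletes the suspension. But that loss is probably adhesion, which the coated surface largely lacks. Each surface needs its own dark baseline.

Similarly, an inactivated blocker of synaptic release can slightly change a fly neuron's branching, possibly because some activity remains. Used as the only comparison, it makes the working blocker look weaker. Both controls contribute to the outcome, and their contribution is charged against the real effect.

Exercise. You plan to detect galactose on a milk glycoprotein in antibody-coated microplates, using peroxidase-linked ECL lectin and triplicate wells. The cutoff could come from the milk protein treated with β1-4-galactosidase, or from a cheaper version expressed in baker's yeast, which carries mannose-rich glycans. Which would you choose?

Solution. The yeast version corresponds to the bare plastic and the inactivated blocker, since its inertness is presumed. Any ECL binding would raise the cutoff and turn real positives into negatives.

On arrays, Pichia protein showing only high-mannose glycans can bind ECL, GSL-1 and EEL, with ECL signal above that of a galactosylated form. Mannose cross-reactivity is unproven and laboratories disagree, so for baker's yeast in plates this is a suspicion. Settle it by comparing yeast-protein wells with buffer wells.

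Choose the treated milk protein, which, like the coating in darkness, is its own reference. Run a mock digest, verify galactose removal, and match capture. Its signal should approach buffer. If it does, place the cutoff at its mean plus three standard deviations.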